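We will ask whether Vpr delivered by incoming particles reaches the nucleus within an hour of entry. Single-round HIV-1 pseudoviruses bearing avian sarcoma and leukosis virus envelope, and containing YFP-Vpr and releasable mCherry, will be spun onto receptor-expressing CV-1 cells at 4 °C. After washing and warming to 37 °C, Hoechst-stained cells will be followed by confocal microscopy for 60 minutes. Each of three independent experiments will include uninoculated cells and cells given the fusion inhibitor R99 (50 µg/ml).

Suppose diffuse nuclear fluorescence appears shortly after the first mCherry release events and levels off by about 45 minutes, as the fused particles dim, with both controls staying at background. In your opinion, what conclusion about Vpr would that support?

The first thing I would consider is what Hoechst does besides marking nuclei. Repeated violet or UV illumination can convert it to a green-emitting form, giving a diffuse nuclear glow that grows during imaging. To explain your result, though, that would have to happen only in cells where virus fuses. Your uninoculated and R99 cells receive the same stain and, assuming matched imaging, the same light, yet stay at background. The R99 control also argues against free fluorescent protein in the inoculum, or uptake caused by chilling and spinning, as the source.

The YFP tag deserves a closer look, because you are watching a roughly 40 kDa fusion in place of a 14 kDa protein. It could loosen Vpr's association with the core or alter its transport. To overturn your conclusion, it would have to send to the nucleus a protein that otherwise stays out. That is unlikely, because untagged Vpr is itself nucleophilic and small enough to cross nuclear pores, while YFP has no nuclear targeting signal and its bulk should, if anything, slow passage. The fusion also retains enough Vpr function to be packaged. The tag could plausibly shift the rate or fraction released, so those numbers belong to YFP-Vpr.

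Finally, YFP is quenched by acid, and this envelope fuses in acidic endosomes, so particle dimming alone would be ambiguous. However, fusion exposes the core to neutral cytosol, which should relieve quenching, and neither quenching nor bleaching can make the nucleus brighter.

I would conclude that particle-delivered Vpr, as reported by YFP-Vpr, leaves fused particles and reaches the nucleus within the hour, in a fusion-dependent manner, with accumulation levelling off by about 45 minutes. The timing and diffuse pattern fit released protein. They do not show that cores or viral genomes have entered the nucleus, or that all Vpr leaves the core.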